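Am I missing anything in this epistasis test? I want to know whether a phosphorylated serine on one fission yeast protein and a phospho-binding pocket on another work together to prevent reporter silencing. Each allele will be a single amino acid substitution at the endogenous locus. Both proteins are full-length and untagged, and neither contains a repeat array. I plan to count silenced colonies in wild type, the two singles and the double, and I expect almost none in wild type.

Your four strains are the right ones. A hidden extra mutation is a concern when a phosphosite allele is built on a shortened repeat array, as with Spt5, where the missing repeats can make apparently epistatic mutations synergize. You have one substitution in each intact protein and no array to shorten, so your double really contains just two changes. With no tags, you need no tag controls either.

Plate the genotypes in parallel at about 1,000 cells apiece, repeat for three or four independent cultures, and show confidence intervals. If the singles silence fractions a and b, a double near the larger value indicates epistasis and supports a common pathway. Independence gives a + b − ab. A value well above that is synergy, which makes separate contributions more likely, although two partial-function alleles in one pathway can do the same. If silencing is rare, check that your interval actually excludes the additive value before ruling it out.

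Run the ordinary double-mutant analysis as designed, and interpret it with binding evidence and one other phenotype.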